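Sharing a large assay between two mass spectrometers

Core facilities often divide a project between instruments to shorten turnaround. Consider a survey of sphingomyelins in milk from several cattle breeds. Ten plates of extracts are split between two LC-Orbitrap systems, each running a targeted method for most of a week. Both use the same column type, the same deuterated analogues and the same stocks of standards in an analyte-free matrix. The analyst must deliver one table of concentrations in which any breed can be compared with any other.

A calibration slope describes one instrument during one period. Isotope-labelled standards remove much of the variation in extraction and ionisation, yet the response ratio may still differ between systems and move from day to day. Sphingolipids are the class in which such movement has most often been noticed. Sharp peaks and accurate masses do not exclude it.

Calibrating each system once is therefore unsafe. If one slope subsequently gains 10% while the other loses 10%, identical milks will appear about 20% apart. A master curve fitted to all the standards also leaves that gap. The remedy is nearest-curve calibration, carried out within each instrument.

First, randomise breeds across both systems and all days. Include a complete standard series with each plate, evenly spaced, and preferably another at the end of each queue. Inject a common pooled milk extract about six times per plate.

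Second, fit every series on its own to R = a + bC, where R is the analyte area divided by the internal standard area and C is concentration. Apply 1/C weighting. For a survey, a usable curve has r² greater than 0.99 and no fewer than six standards within 25% of their nominal values. Regulated testing demands stricter limits.

Third, and most importantly, convert each injection by C = (R − a)/b with the usable curve closest in time on the same instrument. A curve acquired simultaneously on the other system does not qualify.

Finally, display slopes and pooled extract concentrations against time for both systems, and compare the pool's coefficient of variation before and after recalibration. It should be within 25%, with no trend and no step between curves or instruments. Comparisons that lack this support should be repeated in alternating replicates beside a new curve.

Where drift is substantial, removing it may cut the scatter by something like half. Evidence on the size of the gain is limited, however, and stable lipids may gain nothing, so the analyst should judge it from the pooled extract.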